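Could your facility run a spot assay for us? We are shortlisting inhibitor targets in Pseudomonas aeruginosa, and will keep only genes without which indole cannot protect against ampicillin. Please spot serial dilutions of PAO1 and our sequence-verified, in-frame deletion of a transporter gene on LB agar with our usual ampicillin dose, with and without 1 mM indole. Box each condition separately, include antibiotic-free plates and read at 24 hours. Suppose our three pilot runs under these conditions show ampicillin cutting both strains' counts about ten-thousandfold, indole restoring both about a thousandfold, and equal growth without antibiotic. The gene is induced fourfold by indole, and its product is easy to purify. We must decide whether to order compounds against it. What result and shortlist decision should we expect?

Your rule is that a gene stays only if indole cannot protect without it. In three pilots, ampicillin reduced both strains about ten-thousandfold and indole restored both about a thousandfold. The straightforward expectation is that our plates will show the same thing and the transporter will fail your rule.

For that to be wrong, something would have to make the mutant look protected when it is not. Indole is volatile and can reach neighbouring plates, but you box the conditions separately, and stray vapour would shrink the apparent rescue instead of creating it. PAO1 is intrinsically quite resistant to ampicillin, yet your dose clearly suppresses it and leaves ample room to see protection. Equal growth without antibiotic argues against a general fitness difference, and a verified in-frame deletion makes residual function or effects on downstream genes unlikely.

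The most plausible way to miss a real role is that another transporter compensates for the deleted one. That could happen in an organism with so many pumps, but it would not change your decision, because a selective inhibitor would be expected to leave the same backup working. Likewise, tenfold dilutions could conceal a small contribution, but they would not conceal the loss of a thousandfold rescue.

The fourfold induction shows that the gene responds to indole, which is different from being needed for protection. Easy purification would make compound testing convenient, but it gives no reason to think inhibition would help.

The assay is suitable to run as you describe it. Expect both strains to fall about four logs on ampicillin and recover about three with indole, ending roughly tenfold below their antibiotic-free counts at 24 hours. I would take this gene off the shortlist and order no compounds against it, and the pilots are sufficient to make that decision now. I am very confident of that forecast for these conditions, since it repeats an experiment that has already agreed three times.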